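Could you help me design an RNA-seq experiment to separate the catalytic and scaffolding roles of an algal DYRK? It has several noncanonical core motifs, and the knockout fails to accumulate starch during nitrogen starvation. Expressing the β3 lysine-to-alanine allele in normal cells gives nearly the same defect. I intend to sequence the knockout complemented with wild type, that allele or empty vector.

Your comparison needs an allele shown to be inactive. In divergent DYRKs, the lysine mutant can be strongly dominant negative yet about half active, so you could mistake catalytic targets for scaffolding targets. Evidence is limited, so test yours before sequencing.

Purify lysine, catalytic-aspartate and several activation-loop mutants, including tyrosine to phenylalanine. Assay equal amounts under linear conditions beside wild type and a mock purification, calculating 100 × (mutant − mock) / (wild type − mock). Complement with a well-expressed mutant near background, even if it has no dominant effect.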